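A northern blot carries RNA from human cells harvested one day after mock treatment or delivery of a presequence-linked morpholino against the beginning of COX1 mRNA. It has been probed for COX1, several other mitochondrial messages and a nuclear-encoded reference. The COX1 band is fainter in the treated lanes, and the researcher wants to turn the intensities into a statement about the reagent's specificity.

Band intensity reflects loading times abundance, and a blocking morpholino can sharply lower COX1 abundance without cleaving anything. To cancel loading, calculate (COX1/reference) in treated cells divided by (COX1/reference) in mock cells. General mitochondrial RNA loss cancels against mitochondrial references, so a fall against both reference types is selective and fits on-target action. Confirm silencing by labeling new proteins. Internal-site morpholinos spare the RNA, suggesting that impaired translation is responsible, although isolated mitochondria show no loss and ribosome inhibitor results vary between labs. Test each transcript in your own system.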